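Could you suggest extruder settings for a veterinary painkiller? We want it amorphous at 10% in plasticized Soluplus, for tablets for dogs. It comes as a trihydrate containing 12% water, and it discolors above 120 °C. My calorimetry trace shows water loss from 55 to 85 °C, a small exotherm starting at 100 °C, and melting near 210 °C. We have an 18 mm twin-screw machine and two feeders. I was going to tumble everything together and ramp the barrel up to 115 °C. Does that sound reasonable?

I would keep the drug out of that blend. The exotherm suggests that dehydration leaves it disordered until it recrystallizes. On your ramp, that opportunity could pass while the polymer is still too stiff to absorb it.

Send only Soluplus and plasticizer through the throat and two kneading blocks, at about 140 °C. Then cool the melt, setting the drug port and everything beyond it near 70 °C. Probe the melt, since it can run 5–10 °C hotter. Adjust the plasticizer to give roughly 1,000–10,000 Pa·s there, without counting on released water.

Use your second feeder to deliver fully hydrated drug immediately before a 90° kneading block, followed by long-pitch conveying elements. Prompt mixing is essential. The hydrate rate is dry throughput × drug fraction / (1 − water fraction), so 6 g/min needs 6 × 0.10 / 0.88 = 0.68 g/min. Start at 200 rpm.

Evidence for this approach is limited to one drug in one matrix, so run your anhydrous form identically and compare both under polarized light. If crystals persist, mix harder or lower the loading before heating further.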